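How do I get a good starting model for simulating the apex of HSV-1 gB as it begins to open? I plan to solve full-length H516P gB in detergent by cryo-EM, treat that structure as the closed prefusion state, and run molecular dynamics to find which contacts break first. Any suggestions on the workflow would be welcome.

Solve wild-type gB instead, with neither H516P nor N511P. Each of those prolines traps detergent-solubilized, full-length gB in the open, primed state, so your trajectories would begin after the event you want to watch.

Wild type is around three-quarters closed or better without help. S392C/A527C makes it uniformly closed, but adds a crosslink and a distorted loop that you don't want in these simulations. Sort the wild-type prefusion particles in 3D, refine the class with a sealed apex and straight central helices, and launch your runs from that model.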